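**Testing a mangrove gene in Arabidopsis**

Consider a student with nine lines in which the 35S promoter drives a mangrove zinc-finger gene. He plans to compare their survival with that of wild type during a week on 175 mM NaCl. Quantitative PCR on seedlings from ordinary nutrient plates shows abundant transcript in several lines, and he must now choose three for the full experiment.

Expression was measured without salt, yet protection is needed with it. A "constitutive" transcript can dwindle under stress, disguising an effective gene as a failure. The frequency of this is unknown, which makes direct measurement necessary.

Sample every genotype from control and 175 mM plates during the assay, before tissue dies, taking at least three independent pools per condition. Compute ΔCt by subtracting the average Ct of treatment-stable references from that of the transgene. Select the lines whose stressed ΔCt is lowest. Present survival together with retention, 2^−(stressed ΔCt − unstressed ΔCt); values near one indicate steady expression.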